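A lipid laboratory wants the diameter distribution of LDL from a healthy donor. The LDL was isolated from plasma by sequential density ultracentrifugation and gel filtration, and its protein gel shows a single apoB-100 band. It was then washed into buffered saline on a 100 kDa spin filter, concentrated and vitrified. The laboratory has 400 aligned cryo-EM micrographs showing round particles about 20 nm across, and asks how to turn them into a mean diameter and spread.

Begin with how the picture forms. Electrons cross the whole ice layer, so the image of a particle includes everything in the column above and below it.

For a particle of diameter d in ice of thickness t, that column has a volume of π(d/2)²t. If free protein has number concentration c, the number of overlapping molecules is approximately N = cπ(d/2)²t.

With d = 22 nm and t = 100 nm, the volume is about 38,000 nm³. Undiluted plasma contains around 0.00036 albumin molecules per nm³, giving N of about fourteen. Washing whole plasma on a 100 kDa filter leaves some albumin, along with immunoglobulins and fibrinogen, which is enough to make LDL identifications only putative.

Here, however, the LDL was purified before it reached the filter, and the gel shows only its own apolipoprotein. Thus c is close to zero, and so is N. The filter merely exchanged buffer and concentrated the particles. Ordinary picking and measurement are appropriate, and they proceed as follows.

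First, keep micrographs with thin vitreous ice and little drift, and confirm the pixel calibration p in nanometers per pixel.

Second, pick separate particles within the holes, excluding ice contaminants and those cut by the image border or carbon edge. Check automated picks against a manually annotated subset.

Third, outline each particle using one consistent edge rule. An outline enclosing A pixels has physical area Ap². Equating this with the area of a circle gives d = 2p√(A/π).

Fourth, for n particles, calculate the mean m = Σd/n and the standard deviation s = √[Σ(d − m)²/(n − 1)], and plot the histogram.

Finally, report these as projected LDL diameters, since the particles need not be perfect spheres. Do not convert counts to a plasma concentration, because isolation and adhesion to carbon both change the numbers seen. No further cleanup is needed.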